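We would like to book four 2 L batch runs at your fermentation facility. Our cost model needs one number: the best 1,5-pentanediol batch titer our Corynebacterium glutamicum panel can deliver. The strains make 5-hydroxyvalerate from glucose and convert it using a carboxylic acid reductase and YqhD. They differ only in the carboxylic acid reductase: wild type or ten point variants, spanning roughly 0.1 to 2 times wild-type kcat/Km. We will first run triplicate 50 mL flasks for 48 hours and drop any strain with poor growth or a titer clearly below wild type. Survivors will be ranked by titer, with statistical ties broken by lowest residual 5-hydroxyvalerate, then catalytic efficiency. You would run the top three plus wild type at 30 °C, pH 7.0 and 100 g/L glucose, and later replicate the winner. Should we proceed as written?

The number needed is the best titer at 100 g/L glucose in a controlled vessel, so I need the flasks to pass along the strain that wins there. Triplicates should catch large differences, wild type provides a reference, and replicating the winner corrects for a lucky run. Dropping clearly poor producers also seems reasonable with only four vessels.

The tie-breaks need more thought. If flask titers are limited by sugar or 5-hydroxyvalerate supply, many variants could tie. Lowest residual 5-hydroxyvalerate and highest catalytic efficiency would then both tend to pick the fastest reductases, filling all three places with much the same phenotype.

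Is faster reliably better? The reductase spends ATP and NADPH to make a reactive aldehyde, and YqhD needs another NADPH to remove it. YqhD is the same throughout the panel, so a faster reductase could outrun it. Low residual substrate shows consumption, but does not establish conversion to diol. The growth filter would catch toxicity in flasks, yet it could miss an imbalance that emerges only with the greater precursor load of a high-glucose batch. A slower enzyme might then give the higher final titer.

I cannot say that this reversal will happen, since the reductase may remain limiting and the fastest variant may win. But the panel spans about twentyfold in efficiency, and the rule risks testing only its upper end. Replicating the winner would never reveal a better strain left behind, whereas spreading the choices costs no extra runs.

I would book the four runs with one change to selection. Keep any clear flask titer leaders, but resolve ties to span activity, taking a fast variant, an intermediate one and the slowest that maintains titer, alongside wild type. I am fairly confident this is the safer route to the panel's best titer, though I cannot predict which strain will deliver it.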